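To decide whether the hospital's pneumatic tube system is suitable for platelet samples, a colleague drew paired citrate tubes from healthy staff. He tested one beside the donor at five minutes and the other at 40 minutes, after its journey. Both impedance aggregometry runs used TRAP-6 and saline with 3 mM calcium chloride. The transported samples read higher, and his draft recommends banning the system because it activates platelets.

The ban does not follow, because waiting alone could produce this rise. With calcium diluent, five-minute citrated blood gives TRAP responses about 30% below rested values. Plain saline already gives its full response then and appears the stronger choice for immediate testing, although the evidence is limited. To isolate transport, he should leave one tube standing, send its partner, and test both at 40 minutes with the calcium diluent. The mean paired difference and its confidence interval can then inform the decision. Any five-minute testing should use plain 154 mM NaCl.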